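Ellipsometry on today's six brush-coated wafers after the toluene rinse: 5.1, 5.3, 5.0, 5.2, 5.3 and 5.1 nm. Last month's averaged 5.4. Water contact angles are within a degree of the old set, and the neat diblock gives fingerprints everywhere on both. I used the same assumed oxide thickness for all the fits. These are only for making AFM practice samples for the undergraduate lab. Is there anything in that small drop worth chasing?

No, there is nothing worth chasing, and I would use all six. Today's average is about 5.2 nm, only 0.2 nm or so below last month's and comparable to the spread between your wafers.

Because you fixed the oxide thickness, any real difference in the oxide shows up almost directly in the fitted brush thickness. A couple of tenths of a nanometre can easily come from a different wafer lot, the cleaning step or adsorbed moisture. Even if the drop is real, the matching contact angles and fingerprints everywhere show that the brush is doing its job.

Write down the readings and the oxide value you assumed, then go ahead and coat and cleave the practice samples. Keep one good chip aside with a reference image, so that when a student sees no pattern you can quickly tell a worn tip from a mishandled sample.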